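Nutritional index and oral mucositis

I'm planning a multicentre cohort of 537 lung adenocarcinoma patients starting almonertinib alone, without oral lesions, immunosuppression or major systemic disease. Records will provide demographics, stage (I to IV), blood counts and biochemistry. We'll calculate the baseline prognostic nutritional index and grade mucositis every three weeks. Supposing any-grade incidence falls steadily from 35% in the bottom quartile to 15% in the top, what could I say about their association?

The natural reading is that patients with a higher baseline prognostic nutritional index are less likely to develop oral mucositis on almonertinib. With about 134 patients per quartile, you would be comparing roughly 47 cases with 20. That is a difference of 20 percentage points (rough 95% interval, 10 to 30), or about 2.3 times the risk in the bottom quartile (roughly 1.5 to 3.7). Chance is an unlikely explanation, and the steady fall through the middle quartiles means the result does not rest on one chosen cutoff.

Could the index simply be marking sicker patients? It is calculated from albumin and lymphocyte count, both of which can fall with advanced cancer and inflammation, and your cohort spans stages I to IV. For stage to explain the whole gradient, however, it would need to be very unevenly distributed and strongly related to mucositis. As an illustration, if advanced disease doubled the risk and affected 80% of the bottom quartile but 40% of the top, it would produce a risk ratio of only about 1.3. You also record stage, so you can adjust for it along with age, sex and centre. Other obvious explanations are limited by the design: everyone takes the same single drug, starts without oral lesions and is examined on the same schedule. If patients with a low index stopped treatment sooner, they would have less time to develop mucositis, which would tend to narrow the gap.

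The straightforward reading holds. You could report a graded inverse association between baseline index and any-grade oral mucositis in this population, giving the quartile incidences and an adjusted estimate with the index as a continuous variable. That would make it a candidate risk marker, while the benefit of improving nutrition would be a question for a trial.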